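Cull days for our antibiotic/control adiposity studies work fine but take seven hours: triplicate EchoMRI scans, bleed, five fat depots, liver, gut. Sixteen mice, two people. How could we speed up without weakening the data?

I would move the EchoMRI to the day before the cull, at a consistent time of day. Triplicate scans on sixteen mice probably take one and a half to two hours, and fat mass will barely change overnight. Also reanalyse an old cohort using only each mouse's first scan. If the group difference and standard deviation hardly move, switch to single scans, or duplicates if you want a check for movement errors.

Next, work as a staggered line. One person weighs, anaesthetises, bleeds and culls, then removes the liver and gut, which deteriorate fastest. The other takes the carcass, with no caecum left to reveal the group, and dissects the fat while the first processes those tissues. Keeping one person on fat, blinded where possible, also removes operator differences in depot boundaries. Start each mouse only when the fat dissector is nearly ready. At about fifteen minutes per station, you should finish in four to four and a half hours.

Do the clerical work beforehand, with labelled tubes racked by mouse, preweighed tubes for caecal contents and a balance that sends readings to a spreadsheet. Spare instruments save waiting for cleaning. If your analytes allow it, hold EDTA blood on ice and spin it every three or four mice.

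If fat dissection is still the bottleneck, take paired depots from one consistent side, after checking in a few mice that the sides agree. Make that change between studies, and keep collecting both sides of very small depots. I would keep the full caecum weight, because antibiotics can enlarge it enough to distort body weight and percentage fat. Keep the depots as your main fat measure too, since the scanner may read some of an enlarged caecum's contents as fat.

Should the day still be too long, borrow a third person for weighing and freezing, or cull eight mice on each of two mornings with treatments balanced across days. Two mornings also narrow the circadian spread in liver and blood measurements. Either way, alternate treated and control mice, and stagger any food removal so that fasting times match.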